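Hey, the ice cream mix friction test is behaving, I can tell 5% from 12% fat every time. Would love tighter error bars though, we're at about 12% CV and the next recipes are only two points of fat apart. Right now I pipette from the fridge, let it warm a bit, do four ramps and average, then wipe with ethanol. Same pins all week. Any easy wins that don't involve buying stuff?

Start with the four-ramp average, since checking it needs no new runs. The first ramp sees intact mix, while later ones see sheared mix and any fat film it has left. In semi-solid emulsions that can lower friction and shrink the gaps between recipes, though a liquid mix may not behave the same way. Replot your existing data by ramp number. If ramp 1 stands apart, compare recipes on ramp 1 from fresh loadings, report the later ramps separately, and recalculate the CV between loadings.

If the ramps overlap or the scatter remains, try these in order:

- Fix the warm-up, since milk fat melts substantially between fridge and room temperature. Give equal aliquots the same time in a water bath, then five minutes in the cell at test temperature.
- Invert the mix gently ten times before pipetting, and reverse pipette a fixed volume without bubbles.
- Wash with warm dilute detergent, rinse with water, then use ethanol briefly and dry fully. Ethanol alone removes fat and protein poorly.
- Run a water check each morning. Drift through the week suggests residue or tired pins, so change them if washing doesn't restore it.

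Try six loadings of one mix with the new routine, averaging friction over the speed window that best separates 5% from 12%. Then run the new recipes in alternating order. Even at 12% CV, six independent loadings give a standard error near 5%, though two points of fat may need more.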